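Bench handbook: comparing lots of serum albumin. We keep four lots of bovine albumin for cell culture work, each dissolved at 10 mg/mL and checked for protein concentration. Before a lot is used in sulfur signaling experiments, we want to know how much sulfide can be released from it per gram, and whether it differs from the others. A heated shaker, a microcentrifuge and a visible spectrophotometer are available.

Release the sulfide with hot alkali, trap it with zinc and measure it as methylene blue. **Do not add ascorbate.** A reductant seems the natural way to free sulfide, but alkali needs none, and ascorbate sharply lowers the yield in NaOH at 80 °C. The cause is unknown.

1. Pipette 50 µL of sample (0.5 mg protein). Stay at or below 1.25 mg to keep the response proportional.
2. Add 100 µL of 0.4 M trisodium phosphate. NaOH is more variable, while potassium phosphate loses about a third of the yield and precipitates SDS.
3. Add 50 µL of 0.5 M SDS to keep protein out of the pellet.
4. Add 15 µL of 10% zinc acetate, giving about 40 mM. Waiting until after heating loses most of the signal.
5. Cap and shake at 95 °C for 45 minutes, so that release reaches its plateau.
6. Spin at 8,000 g for 2.5 minutes. Wash the pellet three times with phosphate-buffered saline to remove soluble material.
7. Add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Allow 30 minutes for the dye to form.
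8. To lower background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Evaporate the upper phase and redissolve it in 25 mM HCl.
9. Read at 663 nm against identically processed blanks and sulfide standards, which account for handling losses. Nanomoles of sulfide divided by milligrams of protein gives µmol/g. Expect roughly 270 for albumin and under 5 for a cysteine-free control.

Record the result as alkali-labile sulfur. Pretreatment with 50 mM TCEP or sulfite for 30 minutes at 37 °C should remove most of it, but this does not prove polysulfide origin. Both reagents cleave disulfides, which also yield sulfide in hot alkali.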